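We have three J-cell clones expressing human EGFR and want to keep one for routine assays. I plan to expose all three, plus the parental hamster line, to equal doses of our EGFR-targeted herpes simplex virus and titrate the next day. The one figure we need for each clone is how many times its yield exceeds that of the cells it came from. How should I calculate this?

Parental J cells can mislead when their yield is called nonspecific, since this virus has a small, cetuximab-blockable route into them, probably hamster EGFR. That claim would require blocker and isotype controls in both lines. You are asking for the gain over the starting cells, however, and their yield belongs in the baseline whatever route produces it. Match cell numbers and harvest times, run replicate wells, and divide each clone's yield by the parental yield from the same run. Go ahead and report those fold increases.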